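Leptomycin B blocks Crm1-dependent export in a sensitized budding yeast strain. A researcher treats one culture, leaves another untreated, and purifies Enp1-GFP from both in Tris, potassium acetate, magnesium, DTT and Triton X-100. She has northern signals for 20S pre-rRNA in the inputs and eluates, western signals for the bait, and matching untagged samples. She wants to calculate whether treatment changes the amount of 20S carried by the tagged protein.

An eluate's RNA signal, S, comes from background, B, plus RNA that remains attached to the bait. Let P be recovered bait, f the fraction originally bound to 20S particles, r the fraction of those contacts surviving purification, and k the detection factor. Then S = B + kPfr.

It follows that (S − B)/P measures association only when r is appreciable and similar between samples. With Crm1 as bait, r can approach zero in Tris/acetate/magnesium/Triton buffer. That situation calls for phosphate/NaCl buffer containing EDTA, fluoride, vanadate and NP-40.

Here the bait is Enp1, an ordinary assembly factor whose particle binding survives standard conditions. Crm1 is only the drug's target, so its retention never enters the equation. She can keep her buffer and use the usual normalization.

For samples handled identically and measured together within the linear range, k and r can reasonably be cancelled:

f(treated)/f(untreated) = [(S − B)/P](treated) ÷ [(S − B)/P](untreated).

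She takes B from the untagged samples. A reproducible ratio above one indicates more 20S per Enp1, and the inputs show whether total 20S also rose.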